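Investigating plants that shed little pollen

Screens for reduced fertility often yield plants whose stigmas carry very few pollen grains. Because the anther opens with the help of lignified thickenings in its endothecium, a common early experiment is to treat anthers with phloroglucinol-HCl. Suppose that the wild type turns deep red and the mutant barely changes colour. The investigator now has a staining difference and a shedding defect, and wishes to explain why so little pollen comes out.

Pollen may be trapped, or it may have died before release. The stain cannot separate these possibilities. It responds chiefly to coniferaldehyde residues and can almost vanish from anthers that retain lignin and open normally. Restoring both traits by complementation does not show that one causes the other.

Begin with opening and contents, comparing at least three biological replicates with wild type. Examine toluidine blue sections through anthesis. In Arabidopsis, the septum should be open at stage 12 and the stomium at stage 13. Then apply Alexander stain to intact anthers, since shed samples miss whatever stays behind. Grains with cytoplasm turn purple, and aborted grains leave green, collapsed walls.

Diagnose failed dehiscence only if anthers stay shut or open late with pollen inside. Timely opening with collapsed grains indicates abortion, and the staining is then reported separately.

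To assess the wall, image autofluorescence in cleared anthers at identical confocal settings (405 nm excitation, 420–530 nm collection). Retained signal suggests altered lignin composition, although proof requires chemical analysis. Loss of both signals supports reduced deposition.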